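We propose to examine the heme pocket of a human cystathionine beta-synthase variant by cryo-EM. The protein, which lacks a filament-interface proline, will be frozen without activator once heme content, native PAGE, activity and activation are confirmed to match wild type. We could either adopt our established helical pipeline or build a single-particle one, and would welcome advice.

Heme loss would be the obvious objection, but you will measure heme content.

My concern is that the first option takes working parts as evidence of an assembled whole. Undemanding checks stay normal when only a harder requirement fails, and so encourage optimism. In RNA delivery, surfactant-coated polymer complexes can measure perfectly well in buffer yet barely enter cells, perhaps falling apart on the way.

Here, dimers can account for activity and activation, and a gel cannot vouch for filaments after freezing. The grids may hold almost exclusively dimers, which the helical pipeline would ignore.

Please take the second option. An interface substitution is a warning that normal biochemistry doesn't cancel, particularly if thermal stability is reduced, so add a melting comparison with wild type. Blob-pick for dimers and, separately, tetramers, impose no helical symmetry, and reserve tracing for any filaments that screening reveals.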